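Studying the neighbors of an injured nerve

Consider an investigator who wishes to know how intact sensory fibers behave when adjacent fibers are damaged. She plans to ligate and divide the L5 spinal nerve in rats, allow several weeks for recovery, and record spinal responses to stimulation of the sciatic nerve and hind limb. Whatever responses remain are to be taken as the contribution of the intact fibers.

Responses recorded weeks after this operation can include input from L5 itself. In adult Sprague Dawley rats of both sexes, the divided axons grow around the ligature and reunite with the sciatic nerve. The new pathway conducts by two weeks, extends to the paw by three to four, and is still present at ten. A complete cut at surgery is thus no evidence of disconnection at recording.

To establish disconnection, first look under a dissecting microscope for a fine strand arising ventrally, just proximal to the suture. Because it is easily overlooked, also stimulate the sciatic nerve in a terminal preparation while sampling 30–50 µm filaments across most of the L5 dorsal root. The L4 root must respond, and L5 must not.

To impose disconnection, free the stump and all regrowth and divide them at the original lesion just before recording. Evoked L5 responses disappear. So does nearly all spontaneous L5 activity, with possible effects on dorsal horn excitability.

Build one of these procedures into any study of spared input from two weeks onward, or from about three if only the paw is stimulated.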